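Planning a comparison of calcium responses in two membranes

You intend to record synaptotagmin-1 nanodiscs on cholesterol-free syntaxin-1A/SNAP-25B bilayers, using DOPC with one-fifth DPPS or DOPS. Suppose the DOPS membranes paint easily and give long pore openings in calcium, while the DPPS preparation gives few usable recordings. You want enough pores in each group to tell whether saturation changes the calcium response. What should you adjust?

Each recording comes from a film that thins out of a decane solution, so painting requires lipids that dissolve. DOPS does and DPPS does not, according to bench observation alone. Filling the gap with more DOPS recordings will not answer the question, because DPPS largely suppresses the calcium-dependent pore stabilization that synaptotagmin-1 gives with DOPS.

Load the lipids from water instead. Blend 5 µl of 30 mM aqueous 80:20 suspension with 1 µl of t-SNARE liposomes (around 400 µM lipid and 400 nM protein). Cover the aperture with it and dry the cup horizontally under vacuum for 60 minutes. Mount immediately, add trans buffer (25 mM HEPES, 10 mM KCl, pH 7.4), and press the cup top firmly to open the plugged hole. Add cis buffer (25 mM HEPES, 100 mM KCl) and close the hole with a brush wetted in plain decane. After bilayer formation, exchange the cis solution, add nanodiscs, and use 0.5 mM BAPTA or 0.5 mM free calcium.

List the composition as the input ratio, since the membrane may hold less DPPS. Leave any painted controls out of this comparison and collect the DOPS group by the same drying procedure.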